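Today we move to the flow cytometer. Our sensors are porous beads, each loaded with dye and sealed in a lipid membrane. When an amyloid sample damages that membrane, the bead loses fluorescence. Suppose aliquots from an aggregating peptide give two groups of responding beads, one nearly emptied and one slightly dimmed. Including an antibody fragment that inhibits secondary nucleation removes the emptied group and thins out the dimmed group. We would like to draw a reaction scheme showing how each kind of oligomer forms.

Before drawing any arrows, consider what else that fragment might do. If it merely covered fibrils, primary oligomers would keep forming. If it also neutralises them, their signal could vanish while a true secondary product lingers. We distinguish these possibilities in six moves.

First, we sample the entire reaction, beginning early in the lag, at several peptide concentrations. Inhibition shifts the clock, so we compare reactions at their individual half-times.

Second, we unmix the responses. We take normalised histograms A and B where each group dominates and fit H(n,t) = a(t)A(n) + b(t)B(n). Here n is dye lost per bead, and a and b count events. We examine residuals and dilute until only 10–20% of beads respond. The shapes should persist, or our emptied beads may reflect repeated small hits.

Third comes timing, which begins the decisive evidence. Does a group appear substantially before fibril mass M rises? We fit every concentration jointly with dO/dt = k₁m^p + k₂m^q·M − k₃O, representing primary production, secondary production and removal of oligomers O. The exponents are reaction orders, and fibril curves constrain M and free monomer m. Watch the earliest points, because a mostly secondary model will undershoot a primary product there.

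Fourth, we supply about 2% seeds and check that the lag collapses. This favours secondary products at the expense of primary ones.

Fifth, we inhibit secondary nucleation with an unrelated small molecule. If beads still empty, the fragment's effect needs another explanation.

Sixth, we add the fragment after both populations have formed and measure each again. Suppression now indicates neutralisation, though its physical mechanism stays open.

Draw your arrows when these answers agree, and treat them as the main routes to active species. Support comes from Aβ42 and synthetic vesicles, so our beads need all these checks before we trust an assignment.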